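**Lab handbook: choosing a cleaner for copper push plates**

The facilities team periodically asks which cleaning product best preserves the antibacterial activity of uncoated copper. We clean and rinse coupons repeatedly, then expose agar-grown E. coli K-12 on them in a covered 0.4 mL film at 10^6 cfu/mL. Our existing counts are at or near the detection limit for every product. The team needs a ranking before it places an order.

1. **Keep agar pre-culture and one contact time for all products, and widen the range by adding cells.** Broth-grown cells are less susceptible, and changing exposure changes the kill, so either could distort the ranking. Suspend the harvest in 1/500 nutrient broth.

2. **Size the inoculum from survivors = density × volume × 10^(−R).** Here R is log10(inert control count / copper count) at equal times. For R = 5, 0.4 mL at 10^9 cfu/mL leaves 4,000. Do not discount R for copper binding, because that calculation can understate killing on metal by two logs or more.

3. **Check three densities together on the cleaned coupons, with at least three independent cultures.** Evidence for a steady R is thin and varies among labs. Regress R on log10 density, treating blanks as lower bounds. The slope's confidence interval should exclude changes big enough to reorder products.

4. **Rank products within the same run.** R can drift by about a log between experiments.

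5. **Declare the raised inoculum in the report.** It modifies the standard method.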